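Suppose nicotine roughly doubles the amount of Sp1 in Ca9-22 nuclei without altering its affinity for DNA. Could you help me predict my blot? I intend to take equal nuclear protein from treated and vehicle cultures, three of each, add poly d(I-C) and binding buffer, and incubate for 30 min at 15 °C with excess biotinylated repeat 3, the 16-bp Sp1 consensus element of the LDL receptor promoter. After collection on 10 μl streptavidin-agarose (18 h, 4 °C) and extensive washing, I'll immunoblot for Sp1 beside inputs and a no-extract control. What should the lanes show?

The pull-down lanes from nicotine-treated cultures should show an Sp1 band at roughly 95 to 105 kDa, possibly a close doublet, about twice as intense as in the vehicle lanes. The inputs should show the same twofold difference, and the no-extract lane should have no Sp1 band.

Because you are using equal nuclear protein, each treated reaction starts with about twice as much Sp1. With the probe in excess, the fraction of Sp1 that binds is set by the probe concentration and the affinity, and both are the same in the two groups. Twice the Sp1 therefore gives about twice the complex. Poly d(I-C) absorbs nonspecific DNA-binding proteins but competes poorly for Sp1.

The long collection and extensive washing could lose some bound protein, but that would alter the ratio only if one group lost a larger fraction. With unchanged affinity and identical handling, both should lose about the same proportion, making the bands fainter while preserving the difference.

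Quantify an unsaturated exposure, and expect a treated-to-vehicle ratio near two across your three cultures per group, with ordinary blot scatter. When you divide each pull-down signal by its own input, the groups should come out about equal, as expected for more Sp1 with the same binding per molecule.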